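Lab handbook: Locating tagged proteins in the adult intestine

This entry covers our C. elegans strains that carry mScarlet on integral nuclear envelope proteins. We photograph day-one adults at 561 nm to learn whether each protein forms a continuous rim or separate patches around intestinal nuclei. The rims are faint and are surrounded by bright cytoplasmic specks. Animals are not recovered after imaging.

1. Rinse worms without levamisole, which can elongate nuclei during fixation.
2. Add about 1 ml of 95°C water, then cool promptly. Heat nearly abolishes the gut granule autofluorescence that obscures live images, while generally sparing membrane-anchored tags.
3. Pilot a few seconds to a minute, keeping the shortest effective exposure.
4. Compare fixed and live siblings, tagged and untagged, at identical settings. Evidence is limited, so confirm that granules fade and rims keep their pattern and brightness.
5. Image soluble, peripheral membrane, nuclear interior and mitochondrial reporters live, along with lumen shape, because heat disturbs them.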